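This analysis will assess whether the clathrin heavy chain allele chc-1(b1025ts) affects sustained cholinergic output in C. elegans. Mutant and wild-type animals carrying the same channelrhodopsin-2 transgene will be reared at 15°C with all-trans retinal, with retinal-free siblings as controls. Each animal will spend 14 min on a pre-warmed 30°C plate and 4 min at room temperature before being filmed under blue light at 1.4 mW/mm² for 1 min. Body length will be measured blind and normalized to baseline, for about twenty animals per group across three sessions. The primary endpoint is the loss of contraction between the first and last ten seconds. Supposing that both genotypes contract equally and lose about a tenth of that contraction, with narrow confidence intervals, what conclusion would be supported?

Contraction under blue light depends on continued acetylcholine release. If the mutation substantially limited vesicle resupply during that minute, mutants should relax more than wild-type animals between the first and last ten seconds. Equal initial contraction would show that the two genotypes start from a comparable response, and the retinal-free siblings will show how much length change occurs without functional channelrhodopsin.

The 30°C treatment could itself weaken nerves or muscle, but both genotypes receive it, so any general effect is shared. To hide a mutant defect, it would have to depress the response so far that little room remained for a difference. Here, wild-type animals retain about nine-tenths of their contraction, leaving ample room for mutants to fade further. Whether the shared tenth comes from heat, channelrhodopsin desensitization or ordinary synaptic depression does not affect the comparison.

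The result will be reported as the difference in fractional loss between genotypes, with its confidence interval and with session included in the model. A narrow interval around zero would exclude all but a small effect on this endpoint, making it an informative negative result about this allele under these conditions.

The supported conclusion would be that, after this temperature shift, chc-1(b1025ts) does not appreciably impair sustained cholinergic output, as measured by contraction over one minute of stimulation.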